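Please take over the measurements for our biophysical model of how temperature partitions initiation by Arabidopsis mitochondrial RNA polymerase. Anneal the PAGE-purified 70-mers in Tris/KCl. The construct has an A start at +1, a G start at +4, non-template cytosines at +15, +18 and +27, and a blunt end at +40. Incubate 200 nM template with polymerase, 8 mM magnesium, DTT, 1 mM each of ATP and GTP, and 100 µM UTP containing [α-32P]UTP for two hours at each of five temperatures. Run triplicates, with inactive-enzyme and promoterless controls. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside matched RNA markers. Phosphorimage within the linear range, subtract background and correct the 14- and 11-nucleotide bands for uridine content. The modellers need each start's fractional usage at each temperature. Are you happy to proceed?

Without CTP, the polymerase should stall before +15, giving 14 nucleotides from the A start and 11 from the G start. I need to know whether that block holds for two hours. The reaction contains about 2 mM nucleotides, so an illustrative CTP impurity of 0.01% would supply roughly 200 nM, as much as the template. Even with perfectly pure stocks, stalled polymerase faces millimolar incorrect nucleotides and may misincorporate before releasing its RNA.

Anything passing +15 next stalls before +18. That makes the A-start product 17 nucleotides long, but the G-start product, spanning +4 to +17, is exactly 14. It would run with or very near the genuine A-start band and be credited to the wrong site. If the starts were used equally and a fifth of each read through, the apparent ratio would be 50 to 40. Because misincorporation and transcript release both vary with temperature, this could create the very trend being modelled. Neither negative control would reveal it, and markers and uridine correction cannot reliably untangle overlapping bands.

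I also wonder about UTP running out. At 500 molecules per template and a few uridines per transcript, exhaustion needs over a hundred rounds on every template, which seems unlikely with stalled complexes. Both starts also share one labelled pool. Phosphatase leaves the internal label intact and removes mobility differences from the terminal phosphates, so that step is sound.

I would proceed after one change to the construct: replace the non-template cytosine at +18 with adenine, with the complementary change in the other strand. The A start then gives 14, 26 and 40 nucleotides, and the G start gives 11, 23 and 37. I would then calculate usage by summing each start's uridine-corrected bands. I am sure of the length coincidence, and although the amount of readthrough is uncertain, the risk justifies a new pair of oligonucleotides.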